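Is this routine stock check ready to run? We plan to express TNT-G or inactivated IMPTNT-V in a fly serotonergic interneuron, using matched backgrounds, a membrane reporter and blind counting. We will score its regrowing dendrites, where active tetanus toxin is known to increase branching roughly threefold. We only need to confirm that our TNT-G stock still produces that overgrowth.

Best answer: Your sole control expresses a modified version of the treatment, which is always worth noticing. When such a control shifts the outcome the same way, the gap narrows. IMPTNT-V can slightly change branching, possibly because some activity remains, so subtle effects need a reporter-only baseline.

To conceal an effect, however, the control has to cover much of the distance that the treatment does. You are looking for a threefold change, in a cell where the control's shift is small by comparison.

Two groups are enough for this purpose, so run it as written. Count dendritic branch points in both genotypes, and look for clear overgrowth with TNT-G.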